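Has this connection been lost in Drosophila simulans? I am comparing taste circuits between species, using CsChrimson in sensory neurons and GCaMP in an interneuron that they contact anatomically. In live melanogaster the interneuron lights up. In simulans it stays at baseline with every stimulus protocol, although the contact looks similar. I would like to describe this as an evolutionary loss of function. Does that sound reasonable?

Not yet, since a conserved connection masked by inhibition would look identical. Soak the exposed brain for 15 minutes in 50 µM CGP54626 plus 150 µM picrotoxin, then rerun your protocol in that solution, imaging the interneuron's dendrites. Include a 300 µM picrotoxin version. Expect spontaneous transients, and compare against equally treated simulans lacking the CsChrimson driver. Stimulus-locked responses found only in the experimental flies argue against loss of the pathway, while silence settles nothing. The doses come from one visual connection, so check both in your species and report the untreated recordings too.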